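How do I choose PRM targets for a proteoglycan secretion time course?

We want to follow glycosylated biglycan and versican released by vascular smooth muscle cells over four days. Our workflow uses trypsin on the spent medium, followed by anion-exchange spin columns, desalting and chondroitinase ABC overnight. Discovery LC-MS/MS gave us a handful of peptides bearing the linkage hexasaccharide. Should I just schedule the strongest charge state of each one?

Your desalted anion-exchange eluate goes directly into chondroitinase, with nothing to remove nucleic acids. They bind the same columns and can inhibit the enzyme until octasaccharides outnumber hexasaccharides. If they accumulate as the cultures age, your targets could decline while secretion holds steady, and PRM would never record the heavier forms.

Fix the preparation before choosing precursors. After desalting, run a two-hour benzonase digestion at 37 °C in pH 8.0 buffer containing 50 mM Tris-HCl, 2 mM MgCl2 and 1 mM CaCl2. Follow it with heat inactivation, ultrafiltration and finally the lyase.

Then repeat discovery on early and late medium, each with and without benzonase, since there is little evidence to predict the effect in your cells. Search serine for 993.2809 + 379.1115n + 79.9568s Da, allowing up to four extra disaccharides (n), variable sulfates (s) and sialic acid (291.0954 Da). Add up every charge state, adduct and sulfate-loss signal for each length.

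When hexasaccharides predominate at both times, schedule their best precursors. Include the corresponding octasaccharides, 379.1115/z higher in m/z, and their extra-sulfate forms to flag incomplete digests.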